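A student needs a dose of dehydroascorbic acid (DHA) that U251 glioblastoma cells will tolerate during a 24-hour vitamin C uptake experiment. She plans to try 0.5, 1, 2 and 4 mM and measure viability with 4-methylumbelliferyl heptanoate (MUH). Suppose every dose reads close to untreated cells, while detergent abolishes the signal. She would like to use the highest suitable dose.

**Is 4 mM cleared for use?**

No. In glioblastoma cells, that exposure can cut attached protein by about half while barely altering MUH. Detergent only proves that near-total killing is detectable.

**What should she add?**

She should stain the same wells with sulforhodamine B (SRB). Directly after MUH, she washes twice in cold phosphate-buffered saline, fixes for 30 minutes in 10% trichloroacetic acid at 4 °C, and stains.

**How does she choose?**

She reports each readout relative to its untreated control and rejects any dose that lowers SRB beyond replicate scatter, however steady MUH looks.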